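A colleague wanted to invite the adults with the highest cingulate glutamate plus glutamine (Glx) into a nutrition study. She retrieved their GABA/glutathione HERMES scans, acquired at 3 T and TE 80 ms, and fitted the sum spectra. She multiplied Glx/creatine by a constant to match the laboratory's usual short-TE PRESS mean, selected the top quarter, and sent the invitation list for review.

The list should wait. Matching the mean leaves everyone in the same position, and HERMES Glx often places people in a different order from short-TE PRESS. Many invitees might therefore miss the top quarter on PRESS. Tissue correction would not reliably help.

Choosing the sum was understandable, as it includes all transients and involves no subtraction. Nevertheless, adult sum Glx typically has a higher coefficient of variation than Glx from the GABA difference spectrum. It can also vary with linewidth, so she may be selecting partly on spectral quality. Switching to the difference spectrum would probably narrow the spread without securing the ranking.

She should screen candidates with short-TE PRESS in the same voxel and select on that. If rescanning is impossible, selection must be called exploratory, using the difference estimate and checking how the list changes with the sum.

Not every laboratory sees this pattern. She should check SD/mean and linewidth correlations for both estimates, and accept either as a replacement only if paired PRESS scans give a consistency intraclass correlation above roughly 0.75.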